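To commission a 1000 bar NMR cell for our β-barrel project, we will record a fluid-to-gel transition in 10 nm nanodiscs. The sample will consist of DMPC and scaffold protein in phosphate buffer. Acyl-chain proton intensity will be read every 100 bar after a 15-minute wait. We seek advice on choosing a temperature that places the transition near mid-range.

Review. Heating during compression is an obvious concern, but the waits allow it to dissipate. The natural guide to temperature is the pure-lipid phase diagram, and a guide from one material can mislead when another differs in a way that affects the prediction. An embedded barrel is such a difference: it delays gelation by 600–650 bar, roughly 10 °C, probably by disordering neighbouring lipid. This sample, though, contains only lipid and scaffold, and the diagram serves reasonably for empty discs.

Use it as it stands. With a melting point near 25 °C and a slope of about 60 bar per degree, 33 °C gives a midpoint near 500 bar. Set that temperature and run the series as proposed.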